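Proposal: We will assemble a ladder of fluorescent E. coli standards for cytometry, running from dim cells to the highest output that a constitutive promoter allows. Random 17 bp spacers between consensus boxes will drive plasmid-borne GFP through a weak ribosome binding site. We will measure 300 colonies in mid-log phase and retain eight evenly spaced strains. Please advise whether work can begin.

Review: The ladder's limits come from a mixture that must be propagated before it is measured. Whenever recovery depends on sequence, whole classes can go missing, and their absence gets mistaken for biology. Genome analysts meet this when a duplication lacks supporting short reads: they assume that its junction resembles normal DNA, although most such junctions are distinctive and probably just sequence poorly.

Here a promoter is seen only if its host forms a colony. If the most active ones prevent that, the top rung will be labelled a maximum while falling short by an unknown amount.

With this architecture, most variants can indeed disappear during cloning, and survivors are enriched for motifs that reduce transcription. The weak ribosome binding site is no assurance, because the harm probably arises from transcription or the RNA itself.

Please add two libraries before starting, one with suboptimal 15 bp spacers and one with the random region but no boxes. Match DNA amounts and competent cells, replicate the assemblies, and compare colony yields and several dozen sequences per library. If yield is depressed and composition shifted, label the top standard "strongest recoverable in this construct".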